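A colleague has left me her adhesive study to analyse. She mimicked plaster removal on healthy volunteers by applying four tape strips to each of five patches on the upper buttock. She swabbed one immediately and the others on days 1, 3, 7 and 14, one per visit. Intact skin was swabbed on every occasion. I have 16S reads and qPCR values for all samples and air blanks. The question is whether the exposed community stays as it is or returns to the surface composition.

The natural references are the intact surface and the freshly stripped patch. Is there any reason to distrust the second? It fails when stripping goes below the layers that hold most bacteria. On the upper buttock, that happens at roughly 15 strips, where a swab yields little besides contaminants and makes every later sample seem far from baseline. Such a study needs a separate reference at about 10 strips.

She used four. That is well within the populated stratum corneum, so her immediate swab samples exactly the community we are asking about. I can use it as she intended.

1. I will do the routine comparison of baseline qPCR values with the air blanks. Evidence on depth limits is sparse and differs among labs, so this also verifies the depth for her tape.
2. I will process all reads together, inspect the blanks for contaminant taxa, and remove failed libraries. If she pre-amplified, I will check that this did not shift composition.
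3. For each volunteer, I will label the day 0 intact swab as the surface baseline and the day 0 stripped swab as the exposed baseline. I won't pool volunteers, because individual differences would swamp the depth effect.
4. I will calculate weighted UniFrac from each follow-up to both baselines. Every visit had its own patch, so earlier swabbing has not disturbed these samples.
5. I will calculate the distance from each later intact swab to the day 0 surface, which shows ordinary variation over time and between patches.
6. I will plot both trajectories against that variation, treating the volunteer as the unit of replication.

If distance to the surface falls into the range of intact skin, I will read that as a return. If it doesn't, I will say that none was seen within 14 days, although one could come later.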